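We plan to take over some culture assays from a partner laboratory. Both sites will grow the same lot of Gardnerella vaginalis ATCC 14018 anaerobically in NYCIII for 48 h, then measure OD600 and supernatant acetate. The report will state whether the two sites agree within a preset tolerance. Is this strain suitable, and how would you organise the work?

Yes, it is suitable. ATCC 14018 misleads when people use it to judge formate production by the species, because it secretes none detectably while UPII 315-A is a producer. You are asking whether two sites get the same acetate result from the same stock, and that requires no inference about other strains.

Match the medium lot, inoculum and 37°C incubation. Run independent triplicates at each site, subtract uninoculated medium blanks, and compare the results against your tolerance. Go ahead with ATCC 14018 in both laboratories.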